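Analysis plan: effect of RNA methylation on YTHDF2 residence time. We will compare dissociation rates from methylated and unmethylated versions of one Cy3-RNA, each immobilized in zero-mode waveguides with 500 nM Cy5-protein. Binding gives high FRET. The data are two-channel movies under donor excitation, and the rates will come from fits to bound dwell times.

Dwells will not be defined by FRET efficiency, because wall-adsorbed protein raises the acceptor without dimming the donor, inventing events and merging real ones. After correcting background and bleed-through and removing donor blinks and bleaching, we will score frames as A × (D − D0)². Here A and D are acceptor and donor intensities, and D0 is that molecule's median unbound donor level. Runs above one threshold per trace, placed between baseline and anticorrelated events, will count as dwells. Before fitting, we will confirm that nonbinding RNA with 500 nM labeled protein gives essentially none.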